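Dear student,

Can a nerve look well while it is failing? In ageing fly mutants, the branches supplying flight muscles often keep their length, or grow, as synaptic proteins disappear. A membrane stain shows the branches faithfully and misses the loss.

Even molecular signals can flatter. Cut one of the three proteins that drive transmitter release, and release stops, but the other two still register as associated at terminals, probably as incomplete complexes. In each example, what we see needs fewer working parts than what we care about.

Now consider your plan.

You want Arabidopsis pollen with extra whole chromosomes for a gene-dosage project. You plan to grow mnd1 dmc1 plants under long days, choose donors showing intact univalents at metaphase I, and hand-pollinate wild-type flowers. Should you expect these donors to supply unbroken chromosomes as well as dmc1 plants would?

You too are choosing by a visible feature that can survive functional failure, which invites overconfidence. The univalent is your nerve branch or lingering signal, and delivering unbroken DNA is your working synapse. Expect worse donors than the pictures suggest, and many wasted crosses.

These univalents hide damage that appears when sister chromatids separate, probably because cohesion had been holding the pieces. Before crossing, examine about 50 anaphase II to early telophase II cells per genotype from several plants, with dmc1 alongside. Distinguish fragments from unevenly distributed whole chromosomes, and compare seeds per silique. Unless your donors approach dmc1 on both fragmentation and seed set, use the dmc1 single mutant.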